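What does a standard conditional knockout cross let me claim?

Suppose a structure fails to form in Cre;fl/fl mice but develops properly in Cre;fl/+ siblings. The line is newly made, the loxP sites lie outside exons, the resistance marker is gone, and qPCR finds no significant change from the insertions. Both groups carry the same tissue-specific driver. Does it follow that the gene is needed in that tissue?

No, because an allele that is already nearly null would give the same pattern. Intronic loxP sites can disrupt expression with the marker gone, and qPCR can detect RNA that yields no protein.

Compare fl/fl animals lacking Cre with wild types and your mutants at matched stages. Score the structure and stain its precursor for the protein. If those homozygotes are normal, your result supports a requirement in the recombined lineage. If they are partly affected, only the additional defect reflects deletion. If they match the mutants, the site of action remains unknown.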